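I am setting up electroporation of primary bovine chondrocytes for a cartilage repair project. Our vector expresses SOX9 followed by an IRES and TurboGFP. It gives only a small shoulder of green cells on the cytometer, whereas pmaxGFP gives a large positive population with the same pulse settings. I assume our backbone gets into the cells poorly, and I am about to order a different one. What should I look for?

Hold the order until you have compared the backbones with an identical insert. Your shoulder suggests that some expressing cells are buried in autofluorescence, where brightness determines how many get counted. TurboGFP gives less signal and fewer positives than pmaxGFP's closely related reporter. Placing it after an IRES dims it further, to roughly a third of what the first position gives.

Move your whole SOX9-IRES-TurboGFP insert, with its translation start contexts, into the kit backbone in place of its GFP. This matches both reporter and position. Electroporate equimolar amounts of your vector (A), this new plasmid (B) and pmaxGFP (C), and gate on cells given a nonfluorescent plasmid. Repeat on different days.

For each day, calculate A/B and B/C for percentage and intensity. If A/B is near one while B/C is low, the insert explains the gap, and buying a backbone is unlikely to help. If A/B is low, examine your promoter and intron first. To find out whether entry really is poor, run plasmid qPCR on isolated nuclei.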